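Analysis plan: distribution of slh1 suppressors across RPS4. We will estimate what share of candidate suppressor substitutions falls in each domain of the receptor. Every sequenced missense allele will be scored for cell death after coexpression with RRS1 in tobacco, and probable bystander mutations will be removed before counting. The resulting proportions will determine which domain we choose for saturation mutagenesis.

No TIR allele will be removed on coexpression results alone, as this could discard roughly a third of that domain's entries and skew the comparison. A38V and L101F, both from suppressed plants, retain death in the full-length pair but abolish it in the isolated domain.

Each TIR substitution will therefore also be expressed alone in GFP-tagged residues 1–250, beside wild type, with immunoblots on day two and scoring on day three. Normally accumulating variants that fail only there will be labeled as losing isolated-domain autoactivity, with causality unconfirmed. They will stay in the count as a separate category.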